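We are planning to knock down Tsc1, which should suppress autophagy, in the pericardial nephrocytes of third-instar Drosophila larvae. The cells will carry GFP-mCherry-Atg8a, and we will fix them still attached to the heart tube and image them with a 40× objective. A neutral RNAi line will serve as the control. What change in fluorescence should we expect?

You will be looking at how much material is present in order to learn how much is passing through. Those can move in opposite directions, since a pool fills when its outlet narrows and empties when it widens. People hunting for the metabolite behind a drug's action meet the second case: the active molecule can drop inside cells, perhaps because they export it.

Autophagy is an outlet for your reporter, so I suspect suppression will make the cells brighter. If you took that for more autophagy, you would assign Tsc1 the opposite role.

My reason is that the related garland nephrocytes appear to degrade this reporter very rapidly. They can show no large vesicles to score and only patchy mCherry, so the useful measure is whole-cell GFP, with less signal meaning more autophagy. Other labs' results are mixed, however, and your cell type needs its own test. Include Atg5 RNAi, which should brighten the cells, and Tor RNAi, which should dim them. Keep the brightest cells unsaturated, and compare background-subtracted GFP in five to ten animals per genotype. If those controls hold, interpret a rise as less autophagy, provided that plain GFP under the same driver does not rise too.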